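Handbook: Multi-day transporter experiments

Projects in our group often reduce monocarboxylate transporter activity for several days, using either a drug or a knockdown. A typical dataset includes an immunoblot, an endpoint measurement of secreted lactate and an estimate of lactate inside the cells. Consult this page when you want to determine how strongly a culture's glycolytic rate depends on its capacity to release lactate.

Compare sustained lactate output with directly measured permeability, and record intracellular pH (pHi) alongside both.

1. Establish pHi in every condition with calibrated cSNARF1. Even mild acidification from treatment or spent medium suppresses glycolysis and can pass for a transport effect.
2. Assay permeability at the end of treatment, because another isoform may have replaced the one on your blot. Maintain any drug during five minutes in 30 mM lactate and a fast lactate-free wash. Use P = intrinsic buffering capacity × initial pHi slope/([H⁺]in[lactate]in). Measure buffering separately, and calculate loaded lactate as 30 mM × 10^(pHi − solution pH).
3. Collect strongly buffered medium repeatedly over about 16 hours. Fit rates after any lag, because lactate retention can largely offset partial inhibition.
4. Graph output against P, both relative to control. Level output shows compensation, whereas a proportional drop at steady pHi favours export limitation. If pHi shifts, compare the loss with a flux–pHi curve from untreated cells.
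5. Repeat for each cell type and test added lactate, because laboratories get differing results and some cells tolerate lactate poorly.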